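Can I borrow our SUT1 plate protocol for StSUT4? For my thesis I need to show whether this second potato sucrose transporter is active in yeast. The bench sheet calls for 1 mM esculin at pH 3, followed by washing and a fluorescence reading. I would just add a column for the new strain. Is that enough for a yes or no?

No, because 1 mM can leave functional StSUT4 indistinguishable from empty vector, and a successful SUT1 column cannot validate that negative. The main change is to raise esculin to 8 mM. Use pH 5 too, which suits SUT4 better. Give empty-vector cells the identical solution, and confirm that 20 mM sucrose reduces the signal. Not every lab gets the same outcome, so run your strain once at 1 and 8 mM side by side. Write into your bench sheet the lowest concentration at which uptake exceeds background and responds to sucrose.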